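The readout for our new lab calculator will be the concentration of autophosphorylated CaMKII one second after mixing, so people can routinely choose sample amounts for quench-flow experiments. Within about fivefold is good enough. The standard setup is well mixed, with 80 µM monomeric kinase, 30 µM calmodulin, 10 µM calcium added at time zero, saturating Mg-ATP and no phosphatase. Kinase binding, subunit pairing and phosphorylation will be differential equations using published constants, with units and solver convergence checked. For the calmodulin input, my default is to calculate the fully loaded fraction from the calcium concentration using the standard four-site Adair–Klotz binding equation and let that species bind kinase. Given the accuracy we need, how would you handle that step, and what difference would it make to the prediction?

The Adair–Klotz equation takes free calcium as its input, whereas the stated 10 µM is total calcium. The two are similar only if binding removes little of it. Here, 30 µM calmodulin supplies 120 µM of sites, so depletion is substantial.

With typical lobe half-saturation values of a few micromolar and 10–20 µM, inserting 10 µM gives roughly 5–10 µM fully loaded calmodulin. If that fraction is replenished as the 80 µM kinase binds it, the complex approaches 30 µM. Yet 10 µM calcium can fully load at most 2.5 µM calmodulin. The fully loaded complex could thus be overestimated twelvefold or more. Because monomeric subunits must pair to phosphorylate, the initial rate scales roughly with the square of active complex until pairing saturates, making a hundredfold rate error plausible.

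Solving the same equation with calcium conservation gives about 1 µM free calcium and only tens of nanomolar fully loaded calmodulin before kinase binding. That repair is incomplete, however. Kinase raises calmodulin's calcium affinity, and with only one ion per three calmodulins, much of the bound calcium sits on partly loaded molecules. At 80 µM kinase, these can bind despite their weaker affinity, then acquire more calcium or support slower phosphorylation themselves. Excluding them risks a large underestimate, and their redistribution need not be fast relative to one second.

The default is therefore expected to overpredict product by one to two orders of magnitude, possibly more, with the exact factor depending on the rate constants. It cannot be relied on within fivefold. The step should be replaced with differential equations for calcium binding to each lobe, on both free and kinase-bound calmodulin, conserving total calcium and giving partly loaded complexes their own binding and phosphorylation rates.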